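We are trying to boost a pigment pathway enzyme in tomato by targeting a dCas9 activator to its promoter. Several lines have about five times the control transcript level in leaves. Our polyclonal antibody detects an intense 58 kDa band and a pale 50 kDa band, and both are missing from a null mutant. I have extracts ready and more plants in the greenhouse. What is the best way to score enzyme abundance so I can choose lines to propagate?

Find out which band responds before scoring the lines. Your null mutant ties both bands to the gene, but either might ignore extra transcript. In mouse neurons, for instance, activating Cnr1 can lift the Immunogenes CB1 antibody's weak ~45 kDa band about two- to fivefold with almost no change in the major ~33 kDa band. Scoring the major band or the total can then hide real upregulation. Reports from other labs are mixed, and tomato may behave differently, so test your own material.

1. Serially dilute an extract and choose conditions in which each band's signal is proportional to the amount loaded.
2. In a pilot, divide each band's loading-adjusted intensity by its average in control plants.
3. Select the responsive band, or both if both rise, without favoring either for size or brightness.
4. Confirm that choice in independent plants, then use it to rank the lines, listing any unchanged band alongside.
5. Back up your selection with an enzyme activity assay. Do not expect fivefold more transcript to give fivefold more protein.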